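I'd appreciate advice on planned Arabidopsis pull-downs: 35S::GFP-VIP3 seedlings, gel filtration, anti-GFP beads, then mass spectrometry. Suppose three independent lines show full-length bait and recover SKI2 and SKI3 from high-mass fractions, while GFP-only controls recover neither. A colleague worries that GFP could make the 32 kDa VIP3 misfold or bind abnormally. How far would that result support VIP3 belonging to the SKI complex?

Let's draw GFP, about 27 kDa, beside VIP3 and ask what a damaged fusion would give us. GFP folds as a separate domain, but it could cover a binding surface or disturb VIP3's WD40 propeller. We would then expect lost partners, or chaperones and assorted abundant proteins. To explain our result, the damage would have to create affinity for precisely the two partners expected of a Ski8-like protein. That is very unlikely, and the GFP-only control argues against the tag recruiting them itself.

Could 35S overexpression instead give us sticky aggregates? Those could run at high mass, but wouldn't favour SKI2 and SKI3. We would need indiscriminate trapping, which should show up as bait in the void volume and the SKI proteins buried among unrelated hits. Excess bait is more likely just to add a free, low-mass pool.

So we would have strong evidence that VIP3 belongs to the SKI complex, with intact bait recovering both partners from large assemblies in three lines. The tag would mainly complicate a negative result. Rescuing a vip3 mutant would test whether the fusion is fully functional, but membership doesn't depend on that. Direct contacts and a role in RNA decay remain separate questions.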